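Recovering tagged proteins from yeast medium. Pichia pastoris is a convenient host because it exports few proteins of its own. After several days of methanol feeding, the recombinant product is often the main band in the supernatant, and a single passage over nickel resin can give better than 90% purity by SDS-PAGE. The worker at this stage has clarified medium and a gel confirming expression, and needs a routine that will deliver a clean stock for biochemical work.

A protein gel can overstate the cleanliness of such a stock. The product may carry a yellow pigment from the culture, which clings to the protein itself and follows it through purification. The color can withstand imidazole washes, 1 M NaCl, ammonium sulfate precipitation and anion exchange. Activated carbon is a poor remedy, since it can take most of the protein and still leave color.

The useful step is to wash the immobilized protein with the zwitterionic detergent lauryldimethylamine N-oxide (LDAO). Detergents are not interchangeable here: Triton X-100 is ineffective, and Empigen helps only a little.

Prepare a gravity column and a base buffer of 20 mM Tris, 150 mM NaCl, pH 8.0.

1. Dialyze the medium against PBS so that the product binds efficiently, and apply it to Ni-NTA.
2. Pass through 20 column volumes (CV) of base buffer with 20 mM imidazole.
3. Release the pigment with 20 CV of base buffer with 1% LDAO.
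4. Rinse out the detergent with 30 CV of plain base buffer.
5. Recover the product in base buffer with 300 mM imidazole.

Experience with this procedure extends only to a few related nanobody fusions on Ni-NTA. With any new protein, therefore, begin with two small portions and omit LDAO from one. Match their protein concentrations and record full spectra against elution buffer. A broad band around 400 nm indicates pigment, whereas a clean sample is colorless and has no detectable absorbance between 350 and 500 nm. An untreated sample that meets this standard needs no detergent. Natural chromophores confound the test.

Also examine the LDAO wash by SDS-PAGE and compare the activities of the eluates. If activity drops, try 0.1–0.5% LDAO and scan again, because these strengths are unproven. Measure leftover detergent when the application is sensitive to it. For proteins that cannot tolerate LDAO, try hydrophobic interaction chromatography, or cation exchange if they are stable below their isoelectric point.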